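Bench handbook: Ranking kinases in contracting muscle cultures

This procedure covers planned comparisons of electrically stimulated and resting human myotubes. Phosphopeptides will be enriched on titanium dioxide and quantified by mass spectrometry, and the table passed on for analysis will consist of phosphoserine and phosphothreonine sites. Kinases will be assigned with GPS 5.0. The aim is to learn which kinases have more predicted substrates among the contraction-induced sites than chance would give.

1. Use the usual strict setting, a 2% false-positive rate. Tightening makes GPS 5.0 substrate sets more alike for human tyrosine kinases, which is why comparisons among those need two cutoffs. This table holds serine and threonine sites, and for their kinases tightening reduces both overlap and false positives.

2. Note how many measured sites receive an assignment. This tells readers how much of the dataset the ranking describes.

3. Test each kinase's set for enrichment among the induced sites, with all quantified sites as the background. Sites you could not measure had no chance of being called induced. Correct for multiple testing, because many kinases are being examined.

4. Read the site lists behind the leading hits. Many serine/threonine kinases still overlap strongly at 2%, so keep together any that draw on the same sites.

5. Report the ranking from the 2% run, and use its leading kinases or kinase groups to plan the follow-up blots.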